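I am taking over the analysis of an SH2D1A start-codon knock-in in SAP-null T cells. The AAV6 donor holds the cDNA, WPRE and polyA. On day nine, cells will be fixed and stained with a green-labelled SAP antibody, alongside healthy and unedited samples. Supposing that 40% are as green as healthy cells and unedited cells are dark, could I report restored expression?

Counting green cells after a knock-in sounds like accepting an early sign for a finished job. That overstates success when something can still fail in between, as when fly larvae short of moulting hormone moult once on cholesterol and then stall.

At this locus, the trap is GFP with its own promoter downstream of the cDNA. Half the cells can glow with essentially no SAP, despite a polyA, possibly through promoter interference. Linking GFP by 2A instead avoids it.

All that requires a stand-in, and I have none. My green comes from antibody bound to the very protein that the claim concerns, and null cells have no native SAP to confuse it. I will gate on the unedited sample and report normal SAP expression in 40% of cells.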